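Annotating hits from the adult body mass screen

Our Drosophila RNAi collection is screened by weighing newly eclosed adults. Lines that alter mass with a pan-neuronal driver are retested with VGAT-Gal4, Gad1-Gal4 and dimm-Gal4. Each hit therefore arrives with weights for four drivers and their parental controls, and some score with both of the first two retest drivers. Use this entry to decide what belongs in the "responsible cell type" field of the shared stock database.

1. Subtract the insulin-producing cells (IPCs) from every driver that labels them before assigning a cell type. Combine the driver and UAS-RNAi with Ilp2-LexA and LexAop-Gal80, and compare against matched controls with and without subtraction. In larvae, common VGAT-Gal4 lines and dimm-Gal4 include these growth-regulating neurons, whereas Gad1-Gal4 does not. Mass at eclosion largely reflects larval growth, so equally light adults can result from knockdown in different cells.

2. Map each driver with a reporter and antibodies to Ilp2 and GABA. The VGAT and Gad1 larval patterns differ, and each is only partly GABA-positive. Include the stage when growth first diverges. Examine adults and knock-in lines separately, because the known patterns may not carry over.

3. Run an Ilp2-Gal4 knockdown in parallel to test IPCs directly, remembering its weak nerve cord expression. Normal phospho-Akt, FoxO or Ilp2 staining is no reason to skip this, as IPCs seem able to alter size by other routes.

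4. Confirm subtraction by reporter loss or restored protein in IPCs. Allow for incomplete protection in around one larva in five, which can resemble a second site of action.

5. Weigh males and females separately, since pooling can hide a sex-specific effect. Read complete rescue as implicating IPCs, partial rescue as suggesting several sites, and no rescue as pointing to other neurons.

6. Combine Ilp2-Gal4 with Gad1-Gal4 when each gives part of the effect. A stronger change approaching the pan-neuronal one supports additive contributions.

7. Enter the driver name, as in "Gad1-Gal4-expressing cells." Reserve "GABAergic" for an intersection validated by GABA staining, because other GABA-negative neurons remain candidates. Judge each hit on its own crosses: the functional evidence behind this procedure concerns one gene, and an IPC origin for the VGAT-Gal4 effect is unproven.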